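Can a clever analysis recover something that you removed from its input? Take HotNet2, which searches a shortlist for interacting disease genes. In a small study, many truly causal genes miss the significance cutoff. Leave them off the list, and their network connections cannot rescue them. Any strict first screen limits what later evidence can reveal.

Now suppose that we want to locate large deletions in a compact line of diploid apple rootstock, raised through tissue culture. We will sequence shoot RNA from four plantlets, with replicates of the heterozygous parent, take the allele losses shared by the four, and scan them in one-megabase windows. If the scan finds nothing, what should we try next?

You might suggest a better scan. But notice that a pass-or-fail decision comes first, and that it demands perfect consistency. Real effects that come and go will never reach the next stage. Our shared losses are the shortlist, and support from adjacent genes, like support from the network, arrives too late. We could declare the chromosomes intact after discarding the evidence ourselves.

We know from banana that plantlets of one cultured line can be chimeras or carry different deletions, and that insisting on agreement can wipe out even the majority deletion. Whether our apple line behaves that way needs checking.

So leave the agreement rule to point markers, and plot each plantlet against the parent by itself. Look for consecutive genes losing an allele, wholly or partly, as well as for broad windows. Then take two sites from each region and sequence genomic DNA from the parent and dozens of plantlets, using roots, stems and leaves.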